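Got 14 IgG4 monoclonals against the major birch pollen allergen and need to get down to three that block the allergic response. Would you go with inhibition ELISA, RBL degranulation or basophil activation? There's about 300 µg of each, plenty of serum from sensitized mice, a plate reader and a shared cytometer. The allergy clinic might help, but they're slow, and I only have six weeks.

I'd use inhibition ELISA with birch-allergic human sera on all 14, then confirm by degranulation, since ELISA only measures binding. Mouse and human IgE can favor different epitopes, so shortlisting with mouse serum could discard your best blockers. Order three to five sera commercially now, plus a humanized line such as RBL-SX38, because RBL-2H3 cells don't bind human IgE.

Spend two weeks grouping the antibodies by epitope using competition ELISA, and titrating serum and Bet v 1, practicing with mouse serum. Sensitize cells overnight with serum at 1:10 to 1:100, without heat inactivation, which destroys IgE activity. Wash well, challenge for 30 to 60 minutes, and read beta-hexosaminidase. Choose an allergen dose giving half-maximal release, retitrating for each human serum.

In weeks three and four, run the ELISA on each donor separately. Preincubate allergen for an hour with each antibody at 0.01 to 10 µg/mL, which takes under 30 µg apiece. Then test pairs and trios from different epitope groups, because modest blockers alone can be excellent together.

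Use the last two weeks to check your best five by degranulation with human sera, including irrelevant IgG4, no-allergen and detergent lysis controls. The ELISA is your fallback if the cells are late or release is weak.

Ask the clinic today for three to five donors in week five. If they deliver fresh blood, CD63 basophil activation is the best confirmation, but you can pick your three without it.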